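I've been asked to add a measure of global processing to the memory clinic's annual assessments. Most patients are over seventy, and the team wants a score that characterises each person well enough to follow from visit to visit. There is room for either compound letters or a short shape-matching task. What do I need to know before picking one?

I need each score's retest reliability, because agreement within one sitting can favour the wrong task. In young adults, blocked Navon reaction-time bias retests near 0.4 after a week, while single-match shape reaction-time bias reaches about 0.7 despite an apparently weaker split-half. That settles nothing for older patients over a year. I'll give both tasks to about 70 clinically stable patients at consecutive annual visits, and bootstrap patients 1,000 times for both correlations. I'll adopt a score that retests near 0.7, even if its halves agree poorly.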